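Seven helices cross the membrane in one large receptor family, yet prediction programs with similar general scores differ widely in finding all seven. The reasons are unknown, though one weakness probably recurs across similar sequences.

Chemists removing sulfur from sediment extracts are warned that copper destroys certain pesticides. That warning concerns powder. Coarse, rinsed granules largely spare them in solvent, probably because they expose less surface. In both fields, an expectation carries the traits of the cases behind it.

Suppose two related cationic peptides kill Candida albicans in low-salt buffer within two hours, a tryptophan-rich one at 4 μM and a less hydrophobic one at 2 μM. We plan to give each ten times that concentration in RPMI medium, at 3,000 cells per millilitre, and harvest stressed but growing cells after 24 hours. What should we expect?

One multiplier is serving two unlike molecules, and such rules make newcomers resemble their original subjects. The tenfold allowance suits salt-sensitive peptides, as the copper warning suits powder. Buffer potency, like a general software score, hides who will cope with the new setting. Expect the 40 μM culture to yield almost nothing, while the 20 μM culture may grow.

Close relatives need not share a correction. A tryptophan-rich analogue can inhibit dilute cultures at its buffer killing concentration while a less hydrophobic one needs about thirty times its own. Salt tolerance probably contributes, though the evidence is limited. Test each from 0.4 to 100 μM under the final conditions, find the concentration cutting metabolic activity by 90%, and start at a quarter to a half of it. For the tryptophan-rich peptide, that may be only 1 to 2 μM.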